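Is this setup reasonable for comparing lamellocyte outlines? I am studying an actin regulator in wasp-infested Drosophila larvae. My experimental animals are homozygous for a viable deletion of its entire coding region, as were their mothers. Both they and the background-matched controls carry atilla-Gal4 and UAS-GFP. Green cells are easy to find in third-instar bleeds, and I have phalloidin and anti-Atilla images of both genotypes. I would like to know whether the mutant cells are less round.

The usual choice for marking lamellocytes is a driver like atilla-Gal4, and its weakness appears when it has to drive RNAi. It comes on only during differentiation and is relatively weak, so target protein may survive and hide a phenotype. For that job I would recommend Tep4-Gal4, which is already active in progenitors and is stronger in lamellocytes.

Your animals lack the coding region, though, and so did their mothers. There is no protein to deplete. Gal4 only has to make the cells visible, which it does, so keep your stocks and analyze your images.

Select isolated Atilla-positive cells and trace their phalloidin outlines without knowing the genotype. Record area and calculate circularity as 4π × area / perimeter². Leave out any prepupal samples, since their lamellocytes are bigger and more elongated. Then compare genotypes using independent bleeds as replicates. Lower circularity means less round cells. Because the deletion affects the whole animal, this comparison alone will not tell you in which tissue the gene acts.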